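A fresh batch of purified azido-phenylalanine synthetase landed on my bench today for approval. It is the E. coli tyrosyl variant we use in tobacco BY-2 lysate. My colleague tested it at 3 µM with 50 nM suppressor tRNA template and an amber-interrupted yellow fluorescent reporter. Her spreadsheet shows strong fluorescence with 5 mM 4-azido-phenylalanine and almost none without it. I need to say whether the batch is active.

Repeat the assay alongside a reaction that omits just the enzyme, and approve the batch only if adding it consistently raises fluorescence. I need that comparison because BY-2 lysate can make reporter from this azide and suppressor tRNA unaided, probably using its own synthetases. That signal also vanishes without the azide, so a ruined batch could have produced her spreadsheet.

The host mechanism is unconfirmed, but I can measure its signal in replicate wells. Should the readings be equal, I will withhold approval, since the enzyme could be either inactive or masked.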